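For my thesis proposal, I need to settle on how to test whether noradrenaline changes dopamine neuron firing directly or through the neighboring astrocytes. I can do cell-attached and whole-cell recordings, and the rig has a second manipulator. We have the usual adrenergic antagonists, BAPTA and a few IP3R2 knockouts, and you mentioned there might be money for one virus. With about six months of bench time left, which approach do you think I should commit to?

I'd commit to cell-attached recordings with astrocyte calcium suppressed by AAV5-GfaABC1D-CalEx, a calcium pump. It avoids depending on scarce knockouts or difficult dual recordings.

- In month one, establish the effect of 10 to 30 µM noradrenaline with glutamate and GABA receptor blockers, plus sulpiride, since noradrenaline can activate D2 receptors. Also test without blockers, which could hide astrocytic transmission, then identify the receptor with your antagonists. Check with a calcium dye that wild-type astrocytes respond, since in VTA this varies between labs.
- Order the virus now and, once the effect is reliable, inject about 300 nL per side and allow three to four weeks. Borrow a reporter-only control virus if possible, as sham injections are weaker controls.
- In months three to five, compare roughly six mice per group, blinded, refining that number from your pilot. Confirm with a calcium dye that CalEx reduces the astrocyte response. Keep month six spare.

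A smaller firing response would support astrocyte involvement. An unchanged one wouldn't prove direct action, because suppression is incomplete. The same goes for the knockouts, whose VTA astrocytes may keep a smaller, sustained noradrenaline response even in their somata, so image them before using them as a second test.

If the money falls through, use the second manipulator to dialyze a neighboring astrocyte with 20 to 40 mM BAPTA for 20 minutes, with BAPTA-free controls. Expect only one or two good pairs a day. Write the aim as testing whether astrocyte calcium contributes, so either result gives you a chapter.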